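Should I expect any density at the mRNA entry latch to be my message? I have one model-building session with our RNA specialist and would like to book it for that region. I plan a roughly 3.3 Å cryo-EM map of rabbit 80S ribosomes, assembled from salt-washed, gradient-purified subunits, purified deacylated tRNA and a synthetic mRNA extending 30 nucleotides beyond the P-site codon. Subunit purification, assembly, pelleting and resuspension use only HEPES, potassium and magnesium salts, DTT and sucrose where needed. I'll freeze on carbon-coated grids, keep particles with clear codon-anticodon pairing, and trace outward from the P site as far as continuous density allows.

The entry latch lies roughly ten nucleotides downstream of the start of the P-site codon, and the ribosome covers about fifteen on that side. A message extending 30 nucleotides beyond the codon is therefore long enough to pass through it. What matters is whether something else could occupy the same place in some of your particles.

Rabbit ribosomes are not all alike as isolated. Dormant ones can carry SERBP1 along the mRNA channel, and others retain endogenous messages or factors. Those would be serious alternatives in 80S particles taken straight from lysate. Yours are rebuilt from separated, salt-washed, gradient-purified subunits, which should remove most such occupants, and neither purified tRNA nor your simple buffers would resupply them. Selecting for codon-anticodon pairing further excludes empty and dormant ribosomes, since SERBP1 in its usual position competes with the message. A small residual population is unlikely to produce a continuous chain joined to the paired codon. Ions, HEPES and sucrose would not mimic such a chain either, and the carbon film adds background and may bias orientations without placing ordered material inside the channel.

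The message itself will probably vary in order along its length. It is held firmly at the P site, but downstream nucleotides can adopt several positions, particularly if the A site is empty. A map at 3.3 Å overall may thus show only a backbone path at the latch, or density that fades before reaching it. That is a risk to how much you can build, and your rule of stopping where continuity ends already handles it. Tracing from a known codon also helps distinguish the message from the neighbouring rRNA and protein side chains, which is where an RNA specialist's judgement is most useful.

It is reasonable to expect density running continuously from the P-site codon through the latch to be your synthetic mRNA, even if individual bases cannot be identified. Book the session for that region and proceed with the preparation as designed.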